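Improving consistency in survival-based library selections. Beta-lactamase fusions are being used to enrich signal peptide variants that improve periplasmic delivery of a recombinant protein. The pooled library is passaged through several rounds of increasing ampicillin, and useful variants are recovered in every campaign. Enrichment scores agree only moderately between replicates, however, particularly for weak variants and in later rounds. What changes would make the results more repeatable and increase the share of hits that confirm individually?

I'd replace the escalating passages with one short selection at several ampicillin concentrations in parallel. Serial rounds compound drift and enrich host mutants, while ampicillin destruction lets weak variants shelter behind strong ones.

1. Limit cross-protection. Wash the cells, start around OD600 0.001 to 0.01, and harvest after five to eight doublings. Carbenicillin or well-separated colonies on fresh plates can also help.

2. Calibrate the doses. Use four or five twofold steps around the parent's MIC, measured at your selection density, with growth phase and induction held constant.

3. Avoid bottlenecks. Keep 500 to 1,000 cells per variant and use three independently transformed replicates.

4. Score against an induced, ampicillin-free culture to correct for growth costs. Aim for a few hundred reads per variant, filter low input counts, and spike in signal-less, parental and strong controls.

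5. Reclone inserts into fresh vector and host before any second round or confirmation, which removes both copy number and chromosomal mutations, including prl alleles of secY that let poor signal peptides pass.

6. Confirm hits that score well across replicates and adjacent doses. Measure periplasmic yield without Bla, since resistance can reward clipped fusions.

First, resequence one old sample from two independent PCRs. If those disagree, use more template and fewer cycles. If they agree, concentrate on the selection.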